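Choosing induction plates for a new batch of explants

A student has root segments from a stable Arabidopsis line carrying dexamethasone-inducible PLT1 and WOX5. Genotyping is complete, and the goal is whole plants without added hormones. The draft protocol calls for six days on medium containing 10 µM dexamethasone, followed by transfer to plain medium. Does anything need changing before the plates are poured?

Pour the plates as planned. Dexamethasone throughout the medium causes trouble in stable PLT1/WOX5 tomato, where the many structures it induces arrest while globular, and a loaded alginate bead on the leaf is used to obtain plants. These explants are Arabidopsis roots, which regenerate on 10 µM dexamethasone medium, either continuously or after a pulse of five to seven days. Beads are therefore unnecessary. Give the six-day pulse, transfer to inducer-free medium and count rooted plants per explant alongside a solvent control.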